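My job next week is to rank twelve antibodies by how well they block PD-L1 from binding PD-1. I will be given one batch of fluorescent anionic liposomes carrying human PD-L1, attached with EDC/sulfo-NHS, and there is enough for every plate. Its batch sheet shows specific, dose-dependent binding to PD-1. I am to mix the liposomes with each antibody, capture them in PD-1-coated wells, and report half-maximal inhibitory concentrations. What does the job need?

Most people would take the liposomes as supplied and run an inhibition curve for each antibody, and that is the right choice here.

I would think differently if I were comparing variants of the protein on the liposome. Direct coupling to anionic liposomes can silence a functional variant of a viral receptor-binding domain while sparing a close relative, so for a variant panel I would use a common biotinylated C-terminal Avi-tag. But I have one protein in one batch, and its receptor binding is already confirmed. All twelve antibodies will meet the same working conjugate. My plan is therefore the ordinary one.

1. I will coat the plates with PD-1, then wash and block them under the conditions on the batch sheet.
2. I will prepare a threefold dilution series of each antibody in duplicate, using the same molar concentrations throughout.
3. Each plate will have the usual controls: liposomes without antibody for full signal, wells without receptor for background, and an irrelevant antibody of matching isotype.
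4. I will preincubate a fixed amount of liposomes with each dilution. Both the amount and the timing must stay constant, since the midpoint of an inhibition curve depends on assay conditions.
5. I will transfer the mixtures to the plates, incubate, wash with detergent-free buffer, and read the fluorescence at one gain setting.
6. I will calculate percent inhibition as 100 × [1 − (sample − background)/(full signal − background)], using the controls from the same plate.
7. I will fit a four-parameter logistic curve for each antibody and record its midpoint and maximum inhibition.

Then I will rank the blocking antibodies by their half-maximal concentrations, lowest first. I can book the plate reader and start with the batch I am given.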